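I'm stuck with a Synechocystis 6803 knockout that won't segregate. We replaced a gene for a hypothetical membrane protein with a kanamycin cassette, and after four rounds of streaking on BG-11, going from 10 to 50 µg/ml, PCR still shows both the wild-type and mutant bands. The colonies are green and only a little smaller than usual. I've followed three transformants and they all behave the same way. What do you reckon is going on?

Most likely the gene is essential, or close to it, under your growth conditions. Synechocystis carries many chromosome copies, so cells can keep enough mutant ones to resist kanamycin and enough wild-type ones to stay green. Three transformants behaving alike fits that, although four rounds ending at 50 µg/ml doesn't prove it. The alternatives are slow segregation or an effect on an essential neighbor.

I'd work through it in this order:

1. Check that the wild-type band is real. Use one primer inside the deleted region and one outside the homology arm, with wild-type and no-template controls. Compare early and late streaks if you can, since a fading band suggests you just need more time.
2. Give it one harder push. Take single colonies through three more rounds at 100 and then 200 µg/ml, choosing the small ones. Screen eight to twelve each time, because the largest often retain the most wild-type copies.
3. In parallel, try gentler conditions. Use dim light, around 5 µmol photons per square meter per second, with and without 5 mM glucose, provided your background tolerates glucose. An unknown membrane protein could well support photosynthesis, and many such mutants segregate only when that demand is lifted.
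4. Look at the neighboring genes. If you have removed a promoter or interrupted an operon, rebuild with a smaller, nonpolar replacement.
5. If both bands persist, put a second copy at a neutral site under the copper-responsive petE or nickel-responsive nrsB promoter, and segregate with inducer present. Losing the native gene only when that copy is supplied is good evidence of essentiality and argues against polarity. Use locus-specific primers for this screen.

Withdrawing the inducer then gives you a depletion experiment, with inducible CRISPRi as the fallback if the promoter is too leaky. Meanwhile, freeze your current lines and keep working cultures on kanamycin, as they can quickly drift back toward wild type.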